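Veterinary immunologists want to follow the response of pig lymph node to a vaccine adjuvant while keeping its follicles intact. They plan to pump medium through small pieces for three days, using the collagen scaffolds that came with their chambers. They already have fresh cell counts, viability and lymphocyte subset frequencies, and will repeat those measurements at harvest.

Every cell at harvest is either in the tissue or in the medium, and a tissue digest samples only the first pool. Thus, for any subset:

Measured count = total count × retention, where retention = tissue cells ÷ (tissue cells + medium cells).

Counts reflect the adjuvant's effect only if retention stays high. Porous collagen lets lymphocytes wash away and gives poorer survival, so the pieces need an enclosure that still admits nutrients.

Replace the scaffolds with 300 µL of 0.5% agarose, poured at 40 °C around four 3 mm cubes. Once it sets, mount it in 10 mL of medium and cycle 3 mL in and out at 1 mL/min. On day three, count both pools and compare adjuvant with vehicle, normalizing viability and subsets to that pig's fresh node.

The enclosure is not a perfect seal. In human tissue, a few circulating CAR T cells still enter and deplete B cells within two days. The limited evidence is also human, so first compare retention and viability under both mounts in pig.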